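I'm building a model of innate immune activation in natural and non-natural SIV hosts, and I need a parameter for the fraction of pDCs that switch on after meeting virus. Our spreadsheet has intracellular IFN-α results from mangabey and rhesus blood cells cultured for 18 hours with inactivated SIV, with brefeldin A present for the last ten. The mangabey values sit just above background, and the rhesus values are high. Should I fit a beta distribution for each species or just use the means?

Neither will give you an activation fraction from these data. Your secretion block began at hour 8, so you counted cells still producing after that. Both species induce IFN-α strongly within 2 hours, but mangabeys wind down sooner. Your model could end up encoding quick shutdown as failure to activate.

Give it separate parameters for size and duration.

For size, repeat the staining with 10 µg/mL brefeldin A added 2 hours after virus in both species, keeping the 18-hour harvest. This is the change that matters most. Culture the blood promptly, as even a few hours on the bench may cost much of the mangabey response. Fit your distributions to these new percentages.

For duration, sample cultures without brefeldin A at 2, 4, 8 and 18 hours. Calculate fold induction as reference-normalized IFN-α mRNA in stimulated cells divided by that in unstimulated cells.

Don't rescale the old values, because no reliable correction factor exists. Splitting one draw among blocks at 2, 4 and 8 hours will show how much timing contributes in your hands.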